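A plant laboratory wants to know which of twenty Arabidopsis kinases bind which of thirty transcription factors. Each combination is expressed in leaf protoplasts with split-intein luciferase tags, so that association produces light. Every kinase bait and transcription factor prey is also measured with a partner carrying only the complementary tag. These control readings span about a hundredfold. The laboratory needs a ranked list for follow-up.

The ranking depends chiefly on knowing how much light each pair would give without binding. Dividing the pair signal, S, by the product of its tag-only signals, B × P, assumes that this background is proportional to the product. It can rise much more slowly. Division then penalizes abundant proteins, promotes scarce ones, and may barely improve on raw light.

Measure the relationship instead. In the same experiment as the candidates and controls, include dozens of pairs unlikely to bind, covering the candidates' range of B × P. Using these negatives alone, fit

log S = α + β·log(B × P).

Rank every candidate by its height above the line:

score = log S − α − β·log(B × P).

With base-ten logarithms, zero is expected background and one is tenfold higher. The negatives' 95th percentile gives a cutoff with roughly 95% specificity. Confirm that negatives withheld from the fit score near zero throughout the range.

Estimate β afresh for each system; if it is near one, division ranks about equally well. A low score does not exclude binding, since another tag orientation may succeed.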